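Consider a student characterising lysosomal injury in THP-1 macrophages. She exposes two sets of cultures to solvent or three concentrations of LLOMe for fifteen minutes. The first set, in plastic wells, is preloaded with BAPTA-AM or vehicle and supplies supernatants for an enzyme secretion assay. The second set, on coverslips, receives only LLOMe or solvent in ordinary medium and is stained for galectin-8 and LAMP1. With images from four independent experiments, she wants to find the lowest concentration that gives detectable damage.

Galectin-8 can mislead when the groups being compared have received treatments that alter cytosolic Ca²⁺. Its recruitment can depend on local Ca²⁺ leakage, so a fast chelator may suppress labelling while damage persists. Such comparisons call for galectin-3 as the primary marker.

Here, the chelator went only into the secretion wells. Every imaged cell had its normal Ca²⁺ buffering, so the student can count galectin-8 puncta in the ordinary way. The marker suits her question because it labels early as well as extensive damage.

1. Confirm that images within each experiment were acquired with the same settings, without saturated pixels, and from fields chosen without regard to galectin-8 signal.
2. Code the file names to hide the concentrations, and outline individual cells.
3. Segment galectin-8 and LAMP1 independently, applying the same rules to every condition.
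4. Count galectin-8-positive lysosomes in each cell, including cells with none. If lysosome numbers differ between conditions, use the positive fraction of all LAMP1 compartments.
5. For each concentration in each experiment, subtract the mean of the solvent control from the mean of the treated cells.
6. Plot these increases against concentration. Treat the four experiments as the replicates, and keep values from the same experiment paired.
7. Select the lowest concentration that gives a consistent increase over solvent, and report that increase with its confidence interval. Inspect the images for cell loss, since detachment of badly injured cells can lower the count.

The result is the lowest tested concentration that causes detectable damage at fifteen minutes. No additional marker is needed to answer this question. Switching to galectin-3 could in fact push the apparent threshold upwards, because it favours later, extensive damage and may miss the small lesions she hopes to detect.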